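A phosphate signal after a kinase reaction is easily mistaken for proof that the kinase worked. However, substrate made in E. coli may be phosphorylated already, probably by host enzymes, and antibodies cannot tell old phosphate from new.

Equal hatch rates can also deceive. A fly mutation may appear harmless to embryos because the inbred comparison stock loses many of its own at an earlier stage. Both errors come from assuming that the standard background contributes nothing.

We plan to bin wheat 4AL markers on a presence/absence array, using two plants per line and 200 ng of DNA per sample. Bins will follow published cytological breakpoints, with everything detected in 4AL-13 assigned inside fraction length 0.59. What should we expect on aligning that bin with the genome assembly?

This rule takes a stock on trust, so its peculiarities will enter the map as marker positions. Like the substrate, 4AL-13 holds something unadvertised, and like the fly stock, it is the sole judge. It retains a cytologically invisible distal segment. Expect a small minority of the bin to align beyond roughly 0.85, with both plants agreeing.

1. Include at least two independent lines with more distal breaks, one just beyond 0.59.
2. Call markers proximal only when these lines and 4AL-13 are all positive.
3. Retest single exceptions. Bin shared exceptions separately, placing them from the other lines.
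4. Record each line's content from its markers, and reorder breakpoints to minimise nesting violations, whatever their published values.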